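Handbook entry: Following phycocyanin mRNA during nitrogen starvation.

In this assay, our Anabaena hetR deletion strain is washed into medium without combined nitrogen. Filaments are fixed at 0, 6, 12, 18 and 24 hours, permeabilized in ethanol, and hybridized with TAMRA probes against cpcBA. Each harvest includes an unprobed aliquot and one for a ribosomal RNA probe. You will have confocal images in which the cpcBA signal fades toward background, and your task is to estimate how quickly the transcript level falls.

A blank at 24 hours needs special treatment when the cells being scored are heterocysts. Their newly completed envelope appears to obstruct labeling temporarily, so sampling must continue to about 48 hours. A hetR deletion strain does not differentiate and never builds that envelope. Analyze this series as an ordinary decline, using the existing schedule.

1. Confirm that acquisition settings were constant. Use 561 nm excitation, with probe emission at 565–580 nm and pigment emission at 660–700 nm. A change of gain or laser power would look like a change in RNA.

2. Outline intact cells in brightfield. Selecting them by fluorescence would drop the dimmest cells and understate the decline.

3. Calculate k, the ratio of probe channel to pigment channel, in the unprobed aliquot from each harvest. Starvation alters the pigments, so the starting ratio may not hold later.

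4. For each probed cell, calculate corrected signal = probe channel − k × pigment channel. This keeps fading pigment from being counted as lost mRNA. All the cells are vegetative, so there is no separate heterocyst background to establish.

5. Inspect the ribosomal RNA slides as routine quality control. Starved cells may have fewer ribosomes, but a completely blank slide suggests a failed preparation that should be repeated.

6. Average the corrected signal within each culture, divide by its starting value, and plot against time. Use independent cultures as replicates, because neighboring cells share a history.

7. Report the interval in which the signal falls below half its starting value. This describes abundance, which depends on both synthesis and decay, so do not call it an mRNA half-life.

8. Record final samples at background as below detection. With working controls, the fading supports a fall in cpcBA mRNA, and there is no reason to add a second day to wait for probe access to return.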